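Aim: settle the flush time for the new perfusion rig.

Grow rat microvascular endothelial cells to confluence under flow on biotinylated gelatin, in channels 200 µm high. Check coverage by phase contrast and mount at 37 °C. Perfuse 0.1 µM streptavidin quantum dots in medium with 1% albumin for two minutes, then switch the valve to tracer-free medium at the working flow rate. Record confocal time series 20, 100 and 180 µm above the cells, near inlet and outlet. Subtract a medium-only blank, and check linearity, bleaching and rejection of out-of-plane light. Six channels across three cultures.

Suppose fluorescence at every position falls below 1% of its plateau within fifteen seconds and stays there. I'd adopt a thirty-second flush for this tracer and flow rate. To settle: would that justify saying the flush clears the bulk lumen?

Once the quantum dots pass the valve, they can leave with the flow, linger in slow fluid or stick to something. The obvious place to stick is the biotinylated gelatin, which streptavidin will bind wherever gaps in the monolayer expose it. Cells may also take up a few dots. Neither population would wash out in thirty seconds, but neither belongs to the bulk lumen. The biotin bond is also so stable that the coating is unlikely to feed appreciable tracer back into the stream.

Next we consider the free dots near the floor and ceiling, where flow is slowest. In a wide channel 200 µm high, fluid 20 µm from a wall moves at roughly a third of the central speed, and we sample about there on both sides. Dots closer to the wall diffuse roughly a few tens of micrometres in fifteen seconds, enough to reach faster fluid. Corners may clear later, but they hold little volume. Tracer trailing from the valve or tubing would appear as a lingering signal or rebound at the inlet and outlet, and the supposed traces show neither.

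Then we ask whether fluorescence could disappear while dots remain suspended. Bleaching and a nonlinear response could mislead us, but both are checked, and the blank accounts for the medium. Light from dots bound below could leak into the lowest plane, but we have tested its rejection, and any leakage would tend to make clearance look slower. Loss of signal at all three heights and both ends is therefore best explained by washout.

I am confident that this result would justify saying the flush clears the bulk lumen to below 1% of plateau, for this tracer, channel and flow rate. The risk of retained dots lies mainly at surfaces, which that statement does not cover. Thirty seconds gives us twice the observed clearance time, so I would go ahead as planned.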